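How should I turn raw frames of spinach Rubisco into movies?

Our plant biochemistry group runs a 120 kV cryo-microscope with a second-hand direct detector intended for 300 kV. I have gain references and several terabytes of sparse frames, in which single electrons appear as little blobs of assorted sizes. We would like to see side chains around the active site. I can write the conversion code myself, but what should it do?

Most code reduces every blob to its intensity-weighted centroid, which works poorly for the big ones. Their peak seems to stay close to where the electron arrived, but faint outlying charge, probably from backscattering, shifts the centroid. At 120 kV this can affect roughly a quarter of your electrons. The peak pixel is a better position, and keeping the whole footprint is better again.

1. Gain-correct and threshold the frames, then label connected pixels as events.
2. Make a reconstruction for each event size, with equal event counts and the same particles and alignments. Call events large from the size at which the half-map Fourier shell correlation (FSC) drops sharply. Start with five pixels.
3. Keep sub-pixel centroids for the small events.
4. **For each large event, add 1/N to all N of its pixels.** This is the change that matters, because it quiets the high-frequency noise from badly located electrons. You can try shares of I^p/ΣI^p, with I the pixel intensity, but the even split, p = 0, is the sensible default.
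5. If your format only holds points, store flagged peak pixels for large events. Multiply their image's Fourier transform by sqrt[(SNR_large/SNR_small) × (NPS_small/NPS_large)] before adding it to the rest. NPS is the noise power spectrum, and the signal-to-noise ratio is SNR = 2FSC/(1 − FSC), taken at equal counts.
6. With all events included and alignments fixed, plot the new SNR divided by the all-centroid SNR. Expect a gain of around a fifth at half Nyquist. Knife-edge measurements can be too erratic to show it.
7. Rerun everything from motion correction. Cleaner images align better, which may bring more than the slight resolution gain at fixed alignments.

This advice rests on a single detector model, so verify the cutoff and ranking on yours. Chromatic aberration may still limit your side-chain detail.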